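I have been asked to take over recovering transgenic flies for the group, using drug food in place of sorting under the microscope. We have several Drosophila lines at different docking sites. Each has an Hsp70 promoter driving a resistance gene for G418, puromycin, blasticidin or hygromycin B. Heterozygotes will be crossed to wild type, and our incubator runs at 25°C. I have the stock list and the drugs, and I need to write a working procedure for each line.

My first instinct is to titrate each drug at 25°C, but that assumes promoter leak will protect carriers. Leak can suffice for G418, puromycin and blasticidin yet fail for hygromycin, and blasticidin can need induction at some sites. A stringent dose would then kill carriers too, while a gentler one would admit escapers.

So I will plan heat shocks for every hph line. The vials will go three-quarters deep into a 37°C bath for 30 minutes, 24 hours after setup and again on days 3, 5 and 7. Then I will remove the parents and count adults through day 21.

For each line, I need the cross and non-carriers across a dose series including vehicle, heated and unheated, with four vials per condition. Relative survival is adults on drug divided by adults on vehicle under the same heat treatment. I want the lowest dose that kills every non-carrier while the cross stays near 50%, with carriers confirmed by PCR. The hygromycin evidence covers only one cassette at one site, so my unheated vials will show what each line needs.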